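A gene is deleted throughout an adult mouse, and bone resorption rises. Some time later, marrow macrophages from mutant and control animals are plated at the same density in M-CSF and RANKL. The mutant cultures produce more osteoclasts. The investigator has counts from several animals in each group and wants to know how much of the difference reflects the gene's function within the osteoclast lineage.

Each count arises in two stages. A precursor first lives in an animal, where stroma, cytokines and hormones shape its responsiveness and abundance. It then differentiates in a dish using whatever genes it retains. Body-wide deletion can alter both stages.

In a simple additive description, control cultures yield B and mutant cultures yield B + G + H. Here G is the effect of lacking the gene within the cell, and H is the effect of having lived in a mutant. The observed difference is therefore D = G + H. Even a large D is compatible with G = 0. Equal plating does not remove H, and adding animals only measures the sum more precisely.

To isolate G, the compared cells must share their history. Take macrophages from floxed CreERt2 mice never exposed to tamoxifen, and divide each preparation between vehicle and 4-hydroxytamoxifen before RANKL. Begin with 300 nM for 72 hours, adjusting for deletion and viability. The paired difference is G + T, where T is the effect of the compound itself. The same split in Cre-negative littermates gives T alone. It follows that:

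G = (treated − vehicle) in Cre-positive cells − (treated − vehicle) in Cre-negative cells.

This requires that the target is really lost, so confirm it by immunoblot or genomic qPCR. It also requires room for an increase, so include submaximal RANKL, with M-CSF alone defining the background. Apply the formula to TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption, calculating confidence intervals across mice.

If G is close to D, intrinsic action is supported. If its interval lies around zero and well below D, action in other cells is the better explanation, which lineage-restricted deletion can pursue. However, this estimate omits roles in earlier progenitors and those requiring signals the medium lacks. There is little evidence on how often H dominates, so each gene needs its own test.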